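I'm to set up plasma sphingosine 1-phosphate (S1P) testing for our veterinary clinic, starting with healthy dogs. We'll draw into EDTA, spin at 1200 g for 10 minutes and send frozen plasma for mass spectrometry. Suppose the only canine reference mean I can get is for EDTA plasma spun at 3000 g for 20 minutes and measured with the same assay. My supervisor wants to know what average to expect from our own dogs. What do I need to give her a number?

I could copy the reference mean, but it belongs to a different preparation. My next instinct is to adjust it upward, since a gentler spin leaves more platelets and platelets carry S1P. That assumes S1P keeps falling as the spin gets harder, which it need not do. In fresh citrate plasma from healthy people, it is lowest after a moderate spin that removes most platelets, and slightly higher after 20 minutes at 2000 g or more.

That pattern isn't established for dogs or EDTA, and labs get differing results, so I need to measure the direction here. Platelets come first, as they can make the larger difference. A spin like ours can leave well over 100,000 per µL in EDTA plasma.

1. I'll take fresh blood from several healthy dogs and divide each draw in two.
2. I'll immediately spin one half at 1200 g for 10 minutes and the other at 3000 g for 20 minutes, lifting off the plasma as soon as each run ends.
3. I'll count platelets in the fresh plasma, store aliquots at −80 °C and have each pair assayed together.
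4. If our spin leaves many platelets, I'll repeat the comparison with an added spin of the separated plasma, 15,000 g for 10 minutes, before freezing. If it leaves few, our method stays as it is.
5. For each dog, I'll divide S1P under our final method by S1P under the reference method. The conversion factor is exp(mean(ln(ratio))).

If I can't get paired samples, I'll use one prompt, moderate spin for every dog, convert nothing and compare only samples prepared that way. Otherwise, the number for my supervisor is the reference mean multiplied by my factor, whichever way that moves it.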